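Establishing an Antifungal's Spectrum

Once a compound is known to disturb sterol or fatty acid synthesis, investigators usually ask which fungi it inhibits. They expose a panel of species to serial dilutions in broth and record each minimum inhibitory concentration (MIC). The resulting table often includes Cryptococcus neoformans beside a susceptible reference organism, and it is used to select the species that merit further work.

Measure cryptococcal MICs under both ambient air and 5% CO2 before excluding the species. Host tissue contains over a hundred times as much CO2 as air, and the gas alters cryptococcal membranes. Conventional incubation can therefore make an active compound appear inert, however reproducible the assay.

Matched plates receive the same inoculum in buffered RPMI without fatty acid supplements and spend 72 hours at 35°C. Complete visual inhibition is scored against untreated wells from the corresponding atmosphere, provided that those wells grew adequately and the pH remained stable. The effect is expressed as follows:

Shift = MIC in air ÷ MIC in CO2

A reproducible value of four or greater is considered meaningful. Follow-up is warranted when potency under CO2 nears that against the reference organism, whereas inactivity under both conditions justifies a lower priority.

Support comes from triazoles and a single inhibitor of unsaturated fatty acid synthesis, so the shift must be determined for every new compound. It does not establish efficacy in infection, and clinical reporting still requires standard conditions.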